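In rich medium, *Vibrio cholerae* without its efflux pumps turns up *hutA*, a gene used as a sign of iron starvation. Yet other iron-regulated genes stay flat. The rise comes from an envelope stress response that also controls *hutA*. My note from this reading is that a mutation can reach a marker without passing through the process it stands for.

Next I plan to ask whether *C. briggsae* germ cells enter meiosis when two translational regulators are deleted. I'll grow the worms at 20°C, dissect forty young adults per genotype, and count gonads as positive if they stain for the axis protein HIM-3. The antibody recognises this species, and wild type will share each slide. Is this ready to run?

I would be judging a broad genetic change by one gene product. When a mutation touches many genes, the marker may be among them. My deletions correspond to the missing pumps, HIM-3 to *hutA*, and entry to iron shortage. Here I suspect the opposite error, a missing signal that I would call a block. I also have no known second regulator to delete, so I need independent readouts.

The precedent is *C. elegans gld-1 gls-1*, whose germ cells enter meiosis with HIM-3 undetectable, for unknown reasons. That may not carry over, but the plan isn't ready until I check. I'll confirm that antibodies to phosphorylated SUN-1 and REC-8 work in wild-type *C. briggsae*, then stain the mutants with both and DAPI. Where nucleoplasmic REC-8 drops, crescent-shaped nuclei appear and nuclear envelopes carry phospho-SUN-1, I'll score entry, with or without HIM-3.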